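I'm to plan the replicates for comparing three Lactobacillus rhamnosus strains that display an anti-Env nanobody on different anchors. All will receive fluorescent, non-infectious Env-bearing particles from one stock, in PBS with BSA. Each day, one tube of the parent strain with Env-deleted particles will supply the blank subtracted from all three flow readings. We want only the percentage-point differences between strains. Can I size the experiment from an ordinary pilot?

Batch variation would be most people's concern, but we have a single particle stock. What catches my eye is a blank that may be active. In fly larvae, an inactive version of a neuronal silencer can itself weaken attraction, shrinking the apparent deficit. Similarly, Env-deleted particles can cling to lactobacilli more than Env-bearing ones, probably through producer-cell glycoproteins binding lectins, and so make capture look small.

To mislead me, though, that inflated value must survive into my answer. It doesn't, because each day I subtract the same number from every strain. It cancels from every difference, and so does its variability.

I'll keep the buffer and run the pilot as planned, with independent cultures and all three strains each day. The spread of the within-day differences, together with the smallest difference we care about, will set my replicate number.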